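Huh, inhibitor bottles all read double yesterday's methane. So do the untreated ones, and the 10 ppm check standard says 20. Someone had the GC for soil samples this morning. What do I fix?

The GC's settings or calibration have almost certainly changed, so leave the incubations as they are. The check standard doubled along with everything else, which means your bottles are probably about where they were yesterday. Hold off injecting more samples until the standard reads correctly, to save their headspace.

Start by comparing the standard's raw peak area with yesterday's. If the area is unchanged but the reported concentration has doubled, the software is probably still using the soil method's calibration or a dilution factor of two. Reload your own method, check the multiplier in the sequence table and reprocess today's runs. Nothing needs reinjecting in that case.

If the area itself has doubled, more gas is reaching the detector or the signal is being scaled differently. Ask this morning's user whether they changed the sample loop, injection volume, split ratio or detector range. Look at the loop yourself, since reloading a method won't undo a hardware swap, and compare the FID gas flows with your usual values. Carryover is less likely because it wouldn't double everything proportionally, but one nitrogen blank will check it. If that shows methane, flush the loop and lines and use a clean syringe.

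Once you've restored the setup, run a blank and three injections of the 10 ppm standard, plus a second standard near your sample range. Agreement within about 5%, or your usual tolerance, means you can carry on. If you can't find the change but the response is stable and linear, run a fresh calibration at three to five levels and use that.

Today's readings should be recoverable with standards run under the same conditions, so inject those before changing any hardware or detector settings. That is safer than simply halving the numbers, and any flat-topped peaks will need rerunning. Save your method under its own name afterwards, and make the check standard your first injection whenever someone else has used the instrument.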